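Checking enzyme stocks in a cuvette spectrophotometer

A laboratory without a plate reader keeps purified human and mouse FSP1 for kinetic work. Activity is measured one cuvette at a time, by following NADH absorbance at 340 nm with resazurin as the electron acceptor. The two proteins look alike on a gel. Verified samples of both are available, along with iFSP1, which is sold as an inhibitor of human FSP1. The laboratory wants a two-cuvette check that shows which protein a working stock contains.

The usual check adds plenty of inhibitor and expects the mouse enzyme to be untouched, but good mouse protein fails it. Although iFSP1 is human-specific in cells, it inhibits both purified enzymes, with IC50 values near 0.33 μM for human and 13 μM for mouse. At 30 μM, expect the mouse enzyme to lose about two-thirds of its activity, whichever instrument records the rate.

First titrate both verified samples in your own cuvettes, from about 0.01 to 100 μM as solubility permits, holding NADH and resazurin constant. Subtract the enzyme-free rate, divide by the corrected solvent rate, and fit: fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.

For routine checks, compare a solvent cuvette with one containing iFSP1 at √(IC50 human × IC50 mouse), probably near 2 μM. Human enzyme should keep roughly 15% of its activity and mouse roughly 85%. These estimates rest on one laboratory's values, so set non-overlapping limits from independent runs of your references. Settle doubtful stocks by full titration or intact mass.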